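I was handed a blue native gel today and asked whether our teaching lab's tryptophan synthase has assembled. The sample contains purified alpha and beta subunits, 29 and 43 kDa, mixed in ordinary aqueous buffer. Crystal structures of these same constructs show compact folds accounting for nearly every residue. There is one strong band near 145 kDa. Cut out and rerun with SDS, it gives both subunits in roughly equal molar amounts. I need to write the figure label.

My instinct is to add up the masses. Is there any reason that would mislead me here?

It can fail when a component is small and disordered. Such a protein can make its complex run far above the summed mass, and it can form its own oligomers that land in an unrelated band. SDHAF4 can do both in work on complex II assembly. Membrane proteins can also shift with detergent and lipid. In those cases I would run each component alone and use reconstituted complexes as standards, under matched conditions.

These constructs, however, are folded essentially from end to end, and they are soluble. There is no disordered partner or membrane segment to cause those shifts, so I can use the ordinary reading.

First, I list the plausible species. Alpha is 29 kDa, beta is 43, one of each is 72, and the beta dimer is 86. A beta dimer with one alpha is 115, and with two alphas it is 144.

Second, I compare these with the band. The 144 kDa assembly fits best, although I should treat the gel estimate as approximate.

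Third, I check composition. The excised band contains roughly equal molar amounts of the two subunits. That agrees with two of each and argues against the 115 kDa form.

Fourth, I look over the rest of the lane. There is no strong lower band, so most of the visible protein has assembled.

Labs have mixed results with native-gel sizing, and apparent masses depend on the gel system. I will therefore check that the estimate came from the markers on this very gel and that the band lies within their range.

Finally, I write the label: "Assembled tryptophan synthase, approximately 145 kDa, consistent with two alpha and two beta subunits." This job needs no additional migration standards.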